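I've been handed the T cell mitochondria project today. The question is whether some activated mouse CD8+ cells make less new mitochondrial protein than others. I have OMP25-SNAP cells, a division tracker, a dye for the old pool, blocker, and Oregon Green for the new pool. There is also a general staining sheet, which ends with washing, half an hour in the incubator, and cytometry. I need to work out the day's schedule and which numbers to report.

If I simply followed the sheet, I could call cells slow producers when they are really fast clearers. Nearly all should label initially, but mitophagy carries on in the incubator, and those with little old label lose green soonest. Being strict with the timer won't help when the rates differ.

So the cytometer must be ready before labeling ends. I'll wash three times in cold buffer, spinning five minutes at 4°C, and run straight from ice. Could leftover dye fool me? I'll need a clear margin over tag-negative and freshly blocked cells, and I'll wash more if it's missing.

The warm incubation becomes its own experiment. Right after labeling, spare aliquots get vehicle or 20 nM bafilomycin A, then 30, 60 or 120 minutes at 37°C. If dim cells turn up only then, and the drug reduces their number, I'll call that clearance.

For each division and old-label gate, S(t) is the median minus the matching tag-negative median. I'll report S(0) for synthesis and S(t)/S(0) for retention. I should note that S(0) can't recover protein already turned over, and that fading could be either quenching or destruction.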